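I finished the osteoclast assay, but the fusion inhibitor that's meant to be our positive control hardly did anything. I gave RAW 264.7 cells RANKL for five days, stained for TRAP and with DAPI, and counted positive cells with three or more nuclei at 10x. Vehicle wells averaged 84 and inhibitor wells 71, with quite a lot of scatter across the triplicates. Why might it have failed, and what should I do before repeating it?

The inhibitor may have worked, because counting cells with three or more nuclei can hide reduced fusion. One giant osteoclast scores once, while several small ones score several times. By day five, vehicle osteoclasts may also be dying.

Rescore your existing wells blind, binning cells into 3 to 5, 6 to 10 and over 10 nuclei, and calculate the fraction of all nuclei inside TRAP-positive multinucleated cells. Smaller cells and a lower fraction would indicate inhibition. Large empty outlines in vehicle wells suggest you fixed too late.

If there's still no difference, suspect dosing or timing. Pilot fresh inhibitor at three concentrations, present from day two and replaced at every feed. Use low-passage, evenly seeded cells, fix on days four and five, and count whole wells to reduce scatter.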